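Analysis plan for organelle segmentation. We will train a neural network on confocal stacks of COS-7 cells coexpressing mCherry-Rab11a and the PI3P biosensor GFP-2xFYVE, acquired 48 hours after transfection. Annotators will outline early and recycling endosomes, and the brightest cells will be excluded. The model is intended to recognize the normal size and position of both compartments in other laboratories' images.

A model trained straight away could learn scattered Rab11a as normal. In Balb 3T3 fibroblasts, this biosensor eliminates the central recycling compartment, probably by masking PI3P. Dimmer cells are affected too, and transferrin release stays normal.

To test COS-7, we will load labelled transferrin for 45 minutes and score central Rab11a and transferrin clusters in a few dozen biosensor cells of all brightnesses, against untransfected, GFP-only and double C215S controls. Excess loss will prompt rescoring at reduced dose or duration. Training will use only conditions indistinguishable from controls, or else biosensor-free cells stained for EEA1.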